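Can cutting out a binding site ever improve binding? Apparently so, from my reading on talin. This protein folds back on itself, and deleting a domain known to bind a partner can bring down more of that partner. Possibly the deletion opens up other sites. My takeaway is that a deletion also changes the circumstances of everything it spares.

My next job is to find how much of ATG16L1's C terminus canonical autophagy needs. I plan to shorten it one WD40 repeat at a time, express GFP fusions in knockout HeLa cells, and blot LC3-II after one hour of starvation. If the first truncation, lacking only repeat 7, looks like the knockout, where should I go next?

I'd be tempted to stop, since a stepwise series assumes that each cut can only make things worse. But retained sequence can hold an activity down until a further cut releases it. Talin may be restrained by its normal fold, whereas my restraint would be a propeller that I had broken myself, perhaps misfolded or obstructive. Stopping would have me calling the entire C terminus essential.

With ATG16L1, one missing repeat can wipe out lipidation, and can prevent FIP200 binding without touching its site. Removing the whole domain can leave both partly working. Labs don't agree on how much that removal costs, so I need my own measurements.

I'll jump to the complete deletion, in stable lines matched to a full-length rescue. Its response could take six hours, so I'll sample at 0, 1, 3, 6 and 12 hours, with and without bafilomycin. I'll also compare untreated protein turnover, which could remain as low as the knockout's.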